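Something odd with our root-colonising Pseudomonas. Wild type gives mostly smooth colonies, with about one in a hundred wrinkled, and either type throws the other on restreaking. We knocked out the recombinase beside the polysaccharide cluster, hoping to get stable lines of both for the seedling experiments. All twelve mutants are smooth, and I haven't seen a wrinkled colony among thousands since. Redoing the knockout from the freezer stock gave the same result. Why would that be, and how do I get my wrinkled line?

Your knockout has probably done exactly what you wanted. The recombinase likely flips a DNA switch controlling the polysaccharide cluster, and deleting it locks each cell in its current state. With a stock that is 99% smooth, twelve smooth mutants is the expected result, and returning to the freezer repeats the same odds.

I'd remake the deletion from a wrinkled colony:

1. Restreak a wrinkled wild-type colony and use it directly for the mating or electroporation. Congo red at about 40 µg/ml often makes the types easier to distinguish.
2. Choose wrinkled colonies at both the integration and counterselection steps. Keep liquid growth short, and include any pellicle or wall growth, since wrinkled cells tend to collect there.
3. Confirm the deletion in several independent wrinkled clones, then passage them and score a few thousand colonies for reversion.

Meanwhile, look for inverted repeats near the cluster's promoter, and compare smooth wild type, wrinkled wild type and your mutants by orientation-specific PCR or long reads. Mutants carrying only the smooth orientation would fit locking.

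The less likely explanation is that the deletion prevents polysaccharide production, by removing part of the promoter, affecting a neighbouring gene or eliminating a needed activator. Suspect this if wrinkled integrants only give smooth deletants despite retaining the wrinkled orientation. In that case, use a catalytic point mutation or a smaller in-frame deletion.

If wrinkled cells are awkward to manipulate, express the recombinase from a curable plasmid in an existing mutant, pick wrinkled colonies and cure it. This also gives you a closely matched pair. Failing that, install the wrinkled orientation by allelic exchange.

For the seedlings, disperse clumps and check inocula by plating, because optical density can misrepresent wrinkled cell numbers. Score the colonies recovered from roots too, to confirm that both lines stayed locked.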